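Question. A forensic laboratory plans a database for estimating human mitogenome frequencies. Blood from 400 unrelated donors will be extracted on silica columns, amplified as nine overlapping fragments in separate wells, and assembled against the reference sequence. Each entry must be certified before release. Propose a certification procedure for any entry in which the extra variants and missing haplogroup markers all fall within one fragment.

Model answer. Each entry claims a single origin for components that were processed apart. A conflict between such components indicates that their origins may differ, but does not identify the misplaced ones. Counting them cannot settle it, because one handling error may displace many at once.

Since mtDNA does not recombine, a change of lineage at fragment boundaries suggests an exchange of samples. Usually the single fragment is foreign. If the eight are foreign instead, a repeat of the ninth will succeed, and the laboratory will certify a haplotype that nobody carries while omitting the donor's real one.

Certification must allow that the exceptional fragment alone may be the donor's. Its reproducibility is therefore insufficient, and both sides must be tested from the original extract, never from old PCR products. Re-amplify and sequence the exceptional fragment in full, including overlaps. Re-amplify at least one majority fragment and read positions that discriminate between the lineages, extending this to all eight when DNA is ample. Assign each new sequence independently. Replace the whole exceptional fragment if it now matches the confirmed majority, and resequence the genome if it persists while the majority changes. Certify unusual variants as private when fresh data from both sides reproduce and fit one lineage.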